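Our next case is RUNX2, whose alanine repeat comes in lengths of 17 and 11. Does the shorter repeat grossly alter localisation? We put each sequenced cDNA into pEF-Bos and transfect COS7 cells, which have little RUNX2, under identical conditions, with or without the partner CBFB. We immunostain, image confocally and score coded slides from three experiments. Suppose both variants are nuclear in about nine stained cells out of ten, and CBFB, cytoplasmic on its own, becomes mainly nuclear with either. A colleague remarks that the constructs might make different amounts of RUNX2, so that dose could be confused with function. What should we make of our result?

Unequal expression is possible even with the same vector and transfection conditions, because plasmid preparations and protein stability can differ. Its importance depends on the readout. In a reporter assay, a twofold difference in protein could pass for a difference in activity. Here the readout is where the protein lies in cells that express it, and there is no difference between the variants for dose to explain.

Dose would instead have to conceal a defect, making a badly localising protein appear nuclear in nine cells out of ten. That is unlikely. Transient transfection already produces a wide range of expression from cell to cell, probably wider than any average difference between these constructs, and making more of an import-defective protein would generally make its cytoplasmic pool more obvious. The result also fits the protein's structure, since the deletion leaves both the nuclear localisation signal and the CBFB-binding Runt domain intact.

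The concern has slightly more force for CBFB, because abundant RUNX2 could drive binding despite a modest loss of affinity. This prevents a claim of equal affinity, but the question concerns gross behaviour. CBFB staying cytoplasmic on its own shows that its relocation depends on the introduced RUNX2, and both variants accomplish it.

The result therefore stands: shortening the repeat from 17 to 11 alanines does not grossly alter RUNX2 nuclear localisation in COS7 cells, and both forms can bring CBFB into the nucleus. Matched protein levels would matter for a subsequent comparison of transcriptional activity or binding strength, but are not needed for this conclusion.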